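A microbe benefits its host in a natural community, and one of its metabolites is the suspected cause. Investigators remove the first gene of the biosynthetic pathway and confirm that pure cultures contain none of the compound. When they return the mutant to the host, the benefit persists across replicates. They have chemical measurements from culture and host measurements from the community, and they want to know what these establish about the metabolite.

Block the pathway after every intermediate that could arrive from outside, using an in-frame deletion in the same background. The reason lies in an approximate balance:

Product = fraction converted × (precursor made + precursor imported).

An early deletion removes the precursor made, and pure culture removes the precursor imported. Product therefore vanishes in the flask but can return in the community. Losing an activator may likewise leave conversion above zero. A downstream deletion makes the multiplier zero everywhere.

Accordingly, compare parent, early mutant and downstream mutant on the host. Then test conversion by culturing each with and without a noninhibitory dose of intermediate, alongside solvent and intermediate-only controls. Assay product and activity.

If imports sustain the benefit, only the downstream mutant should lose it, and that mutant alone should lack product when fed. If internal synthesis sustains it, both mutants should weaken. If the product is dispensable, neither should.

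The balance does not prove that imports exist, so measure intermediate and product in place, complement the deletion and compare colonization. The early deletion alone leaves the metabolite's role undecided.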